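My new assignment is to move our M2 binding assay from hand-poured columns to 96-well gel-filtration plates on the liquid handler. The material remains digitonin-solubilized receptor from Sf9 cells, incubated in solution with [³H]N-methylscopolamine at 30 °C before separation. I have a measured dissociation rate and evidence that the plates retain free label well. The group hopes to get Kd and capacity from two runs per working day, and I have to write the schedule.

Ordinarily I would allow five dissociation half-lives and attribute later losses to denaturation, but that would have the robot sampling before equilibrium. Binding in this material overshoots at about 20 minutes and then drops, staying constant between 9 and 21 hours. Sites seem to relax toward lower affinity, though the mechanism is unproven. Single-exponential dissociation will not warn me, and changing the separation hardware will not remove the effect. Same-day runs would exaggerate affinity, capacity, or both.

I will schedule sealed plates for about 15 hours and validate that choice as follows.

1. I will use 1, 10, and 100 nM radioligand, bracketing the expected Kd of about 10 nM, with matching nonspecific wells. The robot will sample at 5, 10, 20, 40, and 60 minutes, then at 3, 6, 9, 15, and 21 hours. An early flat stretch may only be the peak.

2. I will fit specific binding to B(t) = P + A·exp(−k_slow·t) − (P + A)·exp(−k_fast·t), letting the plateau P float. A is the slow amplitude, and the two rate constants describe the fall and rise. Beyond the peak, (A/P)·exp(−k_slow·t) approximates the fractional excess, which tells me what a shorter schedule would cost.

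3. I will inspect the tail. Leveling off above zero supports redistribution, while an unending slide suggests dying receptor.

4. I will accept 15 hours only if it sits on the observed plateau at all three concentrations.

5. I will run an independent saturation plate at that time and check that the endpoints land on its curve. Because a fragile subpopulation could also leave a plateau, I can add saturating radioligand late to see whether the missing binding returns.

My protocol will report capacity for this radioligand only. Switching to [³H]quinuclidinyl benzilate would require about 30 hours, and adding an allosteric modulator would mean revalidating, since it could mask the peak while delaying equilibrium.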